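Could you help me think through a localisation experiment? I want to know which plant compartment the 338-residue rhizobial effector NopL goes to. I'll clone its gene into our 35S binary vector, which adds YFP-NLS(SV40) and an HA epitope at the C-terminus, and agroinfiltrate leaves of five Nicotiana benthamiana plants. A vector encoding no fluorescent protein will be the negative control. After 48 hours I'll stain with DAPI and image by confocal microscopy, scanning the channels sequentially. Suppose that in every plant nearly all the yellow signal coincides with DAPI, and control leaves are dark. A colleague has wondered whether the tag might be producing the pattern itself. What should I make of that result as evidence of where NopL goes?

I start with what fluorescent tagging normally relies on: a reporter with no address of its own, so that the attached protein decides where the fusion goes. Ordinary YFP roughly meets that condition. It is small enough to diffuse into nuclei, but it also outlines the cytoplasm, and it has little tendency to collect in particular structures. YFP alone would therefore be a poor explanation for an almost exclusively nuclear signal.

But this tag is YFP-NLS(SV40). That sequence is a strong nuclear import signal, recognised by plant importins as well as animal ones. I estimate the fusion at roughly 65 to 70 kDa, easily carried in by active import and slow to leak out. Even if native NopL were entirely cytosolic, I would expect yellow nuclei. A firm membrane anchor or strong export signal might compete, but little else would.

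Would the controls reveal this? Dark control leaves exclude autofluorescence, and sequential scanning guards against DAPI bleed-through. Both establish that the fluorescence is real, but neither tells me which part of the fusion took it there.

So I think your colleague is right, specifically because of the NLS. NopL may be nuclear, but this result cannot show it. I would reclone it with YFP lacking the NLS, ideally tagging each end separately, and compare nuclear-to-cytoplasmic ratios against free YFP and a similarly sized neutral fusion such as tandem YFP. I would also confirm by immunoblot that the fusion is intact. Nuclear enrichment beyond those controls would then be evidence about NopL.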